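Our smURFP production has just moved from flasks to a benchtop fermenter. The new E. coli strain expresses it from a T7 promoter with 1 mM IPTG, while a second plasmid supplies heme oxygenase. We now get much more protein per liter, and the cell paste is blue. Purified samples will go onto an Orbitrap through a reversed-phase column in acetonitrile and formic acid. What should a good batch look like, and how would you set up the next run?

A well-loaded batch shows mainly the chain mass plus about 583 Da. Yours may show mainly bare chain. A strong promoter can probably make protein faster than the oxygenase provides biliverdin, and the paste will look blue regardless. Nor should you aim for equal peaks, since both subunits can take up chromophore.

Make induction your first variable. Compare 1 mM with 0.1 mM IPTG, keeping everything else constant. Check on a gel that expression really falls, and go lower if it does not. Expectations here are borrowed from limited experience with arabinose control, so your system needs its own titration.

For each Orbitrap run, pool the scans spanning both species before deconvolution, because a narrow window could favor one. Divide the heavier species' intensity by the sum of the two. Assuming comparable response, that is the fraction of chains loaded. Set the fermenter conditions using this number alongside yield.

For near-complete loading, treat your best-loaded material with ten molar equivalents of biliverdin, repurify it, and rerun the spectrum. Whether that also saturates a mostly empty batch is unestablished.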